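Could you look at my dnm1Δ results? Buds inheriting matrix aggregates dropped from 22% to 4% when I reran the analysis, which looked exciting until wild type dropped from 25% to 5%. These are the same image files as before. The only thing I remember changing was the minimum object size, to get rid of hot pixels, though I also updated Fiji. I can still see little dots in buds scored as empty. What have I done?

Your minimum size is almost certainly discarding real bud foci, which are often only a few pixels across. Both strains fell about fivefold, which points to the analysis.

- Rerun a few images with the old minimum in the updated Fiji. If the counts return, you have the cause.
- Check the units. Analyze Particles uses square microns on calibrated images unless you tick "Pixel units".
- If counts stay low, compare threshold settings and the "Black background" option, or try the previous Fiji version.

For hot pixels, try a minimum of two or three pixels, or mask them using a dark frame. Check against about 50 buds scored blind, since the original counts may include noise, then rerun everything identically. So far, neither analysis suggests a clear dnm1Δ effect. If that holds, test dnm1Δ fzo1Δ, which stays tubular but also lacks fusion, before ruling out fission, because dnm1Δ nets can concentrate aggregates and mask a retention defect.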